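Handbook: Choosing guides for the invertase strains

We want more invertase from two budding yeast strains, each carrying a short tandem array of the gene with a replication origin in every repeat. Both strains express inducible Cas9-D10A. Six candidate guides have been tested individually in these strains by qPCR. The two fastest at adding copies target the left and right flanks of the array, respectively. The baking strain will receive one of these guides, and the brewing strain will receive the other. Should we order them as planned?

Yes. Picking the two fastest guides causes trouble when they nick both flanks of one array in the same cell. Two strong nicks can then give less than their summed gains, or fail, so a strong guide should get a weaker partner. Here each strain receives just one guide. There is no second nick to interact with, and the solo ranking applies directly.

1. Give each strain its planned guide. Both were measured at their actual positions, and a weaker choice would only slow expansion.
2. Induce at least three cultures per strain for about three days, alongside a no-guide control. The control reveals any spontaneous change in copy number.
3. Sum log2(final density / initial density) across passages to count generations, because the strains may grow at different speeds.
4. Measure mean copy number by qPCR. Use (final copies − initial copies) / generations to judge how much more induction is needed.
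5. Confirm tandem structure with long reads, since qPCR only counts copies.
6. Select clones by invertase activity, because yield can peak at intermediate dosage.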